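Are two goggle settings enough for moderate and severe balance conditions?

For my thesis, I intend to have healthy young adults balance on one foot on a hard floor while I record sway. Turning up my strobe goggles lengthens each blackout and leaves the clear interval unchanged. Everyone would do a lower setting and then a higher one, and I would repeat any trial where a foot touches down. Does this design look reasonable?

Your sway readings will come from two lens cycles that differ in both darkness and rhythm. Longer blackouts hide more and flicker more slowly, and in this task the higher setting can produce no more sway than the lower. Your moderate and severe conditions could be equally difficult. Nobody knows whether flicker explains that, and practice on the first setting is a serious alternative.

Using seconds, report occlusion as opaque / (clear + opaque) and frequency as 1 / (clear + opaque). Most importantly, pilot both settings in both orders where safe, with eyes-open and eyes-closed trials for reference. Compare the settings as categories, using percent change in sway velocity from normal vision. Count the touchdowns too, because replacing them may hide the worst sway and adds practice and fatigue.

If the first setting is always worse, add familiarization. Keep your labels only if the higher setting is reliably harder in both orders. Otherwise, get your steps from progressively softer foam, such as 110 and then 60 kg/m³, which does grade difficulty.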